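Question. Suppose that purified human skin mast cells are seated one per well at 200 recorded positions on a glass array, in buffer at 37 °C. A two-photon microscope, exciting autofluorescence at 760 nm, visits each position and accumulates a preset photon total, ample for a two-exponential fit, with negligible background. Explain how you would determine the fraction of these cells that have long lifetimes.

Model answer. Estimating proportions from emitted light can mislead if an object needs a minimum signal to be included, because the weaker class then drops out. Mass spectrometry software does this when its intensity filter retains a metabolite's main ion and deletes the weaker related ions.

Mast cell surveys in living dermis face that risk. The brightness order of unsensitized cultures is reversed there, leaving long-lifetime cells about 2.5 times dimmer and liable to be overlooked.

Such bias requires brightness to control inclusion. Here every cell is visited at a known position and supplies the same number of photons. A faint cell simply takes longer.

I would therefore analyse the array in the ordinary way. I would fit two exponentials per cell, calculate the amplitude-weighted mean lifetime, locate the groups in the resulting distribution, and divide the number in the long-lifetime group by 200.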